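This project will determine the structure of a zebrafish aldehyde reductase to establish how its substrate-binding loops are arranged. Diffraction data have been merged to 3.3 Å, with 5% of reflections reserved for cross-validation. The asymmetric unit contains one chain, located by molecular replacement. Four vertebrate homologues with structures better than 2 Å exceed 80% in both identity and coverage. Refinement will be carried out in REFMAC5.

Hydrogens will be excluded throughout (MAKE HYDROGEN NO). The riding model is parameter-free, yet in this resolution range it is expected to worsen R free by approximately half a percentage point. Because that behaviour is unexplained and possibly version-specific, any later use against clashes will require a hydrogen-free control. Weighting will remain automatic, as low fixed weights are usually inferior.

Each candidate will come from two consecutive runs. The first will impose ProSMART homologue restraints without jelly-body for 40 cycles (EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2). The second will substitute jelly-body restraints at sigma 0.01 for 20 cycles, freeing the loops from the reference.

Reference sets will comprise the one, two and three most similar structures, the corresponding least similar sets, and all four.

The chosen model will minimise R free + c × (its shortfall from the top MolProbity percentile), where c is the R free range over the percentile range, or zero for identical percentiles. Its R free will be reported as slightly optimistic, and loops will be verified against difference maps.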